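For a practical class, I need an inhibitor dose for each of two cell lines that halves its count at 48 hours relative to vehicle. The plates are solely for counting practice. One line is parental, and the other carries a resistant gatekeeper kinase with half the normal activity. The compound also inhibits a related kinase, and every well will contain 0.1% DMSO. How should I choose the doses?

Solvent effects might come to mind first, but DMSO is matched throughout.

A weakened component with a possible stand-in does invite misreading, because the outcome can persist by other means. Swimming bacteria, for instance, can still flee acid after losing one sensor because another serves. Your mutant may similarly depend on the related kinase, making it no more resistant than its parent, or even less. But that misleads only someone using the shift to identify the drug's target. A dose that halves the count does so whichever kinase is responsible.

Run an ordinary replicated dilution series on each line, at the class's seeding density, for 48 hours. Fit the curves and use the concentrations giving half the vehicle count.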